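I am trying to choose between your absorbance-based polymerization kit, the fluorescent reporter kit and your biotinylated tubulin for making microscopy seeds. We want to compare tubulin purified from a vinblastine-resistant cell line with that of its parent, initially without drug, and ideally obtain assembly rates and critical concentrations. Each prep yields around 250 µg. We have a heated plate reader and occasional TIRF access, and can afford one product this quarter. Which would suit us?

I'd choose the biotinylated tubulin, provided you can book a few TIRF sessions. Absorbance assays typically need about 300 µg per well and fluorescence assays about 100 µg, so neither allows a concentration series from one prep. A 15 µL chamber at 10 µM uses only about 15 µg.

Measure growth from GMPCPP seeds at five concentrations between roughly 5 and 15 µM, in duplicate. Plotting growth rate against concentration gives the assembly rate constant from the slope and a rough apparent critical concentration from the x-intercept. The resistant line's tubulin may favor assembly, so if it nucleates away from the seeds, shift its series lower, even below where the parent's grows, and compare slopes.

You'll also need GMPCPP, neutravidin, passivated coverslips and either a little fluorescent tubulin or label-free interference reflection imaging, so check those before ordering.

If microscope access falls through, choose the fluorescent kit with low-volume 384-well plates, accepting that its rates combine nucleation and elongation.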